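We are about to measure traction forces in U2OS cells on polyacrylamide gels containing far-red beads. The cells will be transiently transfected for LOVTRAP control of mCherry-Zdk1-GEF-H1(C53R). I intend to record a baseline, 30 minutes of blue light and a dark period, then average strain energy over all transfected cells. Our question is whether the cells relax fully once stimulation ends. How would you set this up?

After prolonged light, this cargo returns to mitochondria in only about half of U2OS cells, even with the preferred anchor. Your average would therefore mix cells whose stimulus has ended with cells still exposed to free GEF-H1, and could falsely suggest incomplete relaxation.

Build the experiment on that anchor, NTOM20-CCL-moxBFP-CCL-LOV2. Plain TOM20-LOV2 seems prone to aggregation and weak recapture, although neither has been pinned down systematically.

After the baseline, give about 3 μW at about 427 nm for 30 minutes, dim in three steps over 10 minutes, and record about 33 minutes of darkness. This timing is practical, but there is no assurance that it helps recapture.

Take an epifluorescence mCherry image with every bead image, sampling cytosol away from the nucleus and dense mitochondria. Before computing forces, mark the cells in which cytosolic signal rises, then sinks toward baseline while mitochondrial signal reappears. In these, test whether strain energy declines along with free cargo.

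Record double the cells you need, report how many you drop, and judge relaxation from the marked cells alone.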